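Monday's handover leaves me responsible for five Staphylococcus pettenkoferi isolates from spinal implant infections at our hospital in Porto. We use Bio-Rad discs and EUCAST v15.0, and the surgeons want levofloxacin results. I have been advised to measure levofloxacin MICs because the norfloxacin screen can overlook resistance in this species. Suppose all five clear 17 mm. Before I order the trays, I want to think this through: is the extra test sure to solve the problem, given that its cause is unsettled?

Yes, direct MIC testing catches the resistance this screen misses. With our discs and rules, resistant S. pettenkoferi can pass with zones in the low to mid 20s, when about 36 mm is usual. Five passes would therefore not exclude resistance.

I don't need to settle the cause. Perhaps the species' wide zones can shrink a long way and still pass, or perhaps norfloxacin responds poorly to certain resistance mutations. Either way, what fails is the inference from norfloxacin, and microdilution measures levofloxacin itself.

After MALDI-TOF identification, I will subculture each isolate twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours. A 0.5 McFarland suspension in 0.9% NaCl will serve for broth microdilution and the parallel Mueller-Hinton disc plate, whose diameter I will record. A gradient strip will do for rechecking a resistant isolate that passes the disc.

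I am ordering trays for all five, whatever their zones. I will report MICs above 1 mg/L as resistant, and those above 0.001 up to 1 mg/L as susceptible at increased exposure.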